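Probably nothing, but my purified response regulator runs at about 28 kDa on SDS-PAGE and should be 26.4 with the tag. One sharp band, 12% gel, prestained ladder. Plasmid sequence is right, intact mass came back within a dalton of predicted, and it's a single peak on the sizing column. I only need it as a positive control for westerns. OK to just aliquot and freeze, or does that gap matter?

Yes, go ahead and freeze it. The gap is only about 6%, which is normal for SDS-PAGE, especially with a tagged protein and a prestained ladder. Your intact mass is far more accurate and confirms that you have the right protein.

For a convenient western control:

1. Dilute some to about 10 ng/µL in reducing sample buffer, heat for five minutes at 95 °C, and store 10 to 20 µL aliquots at minus 20 °C.
2. Snap-freeze the rest with about 10% glycerol and keep it at minus 80 °C.
3. Try 1, 5 and 25 ng on the first blot, since pure protein can easily swamp neighboring lanes.

Expect the untagged protein in your lysates to run slightly below this control.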